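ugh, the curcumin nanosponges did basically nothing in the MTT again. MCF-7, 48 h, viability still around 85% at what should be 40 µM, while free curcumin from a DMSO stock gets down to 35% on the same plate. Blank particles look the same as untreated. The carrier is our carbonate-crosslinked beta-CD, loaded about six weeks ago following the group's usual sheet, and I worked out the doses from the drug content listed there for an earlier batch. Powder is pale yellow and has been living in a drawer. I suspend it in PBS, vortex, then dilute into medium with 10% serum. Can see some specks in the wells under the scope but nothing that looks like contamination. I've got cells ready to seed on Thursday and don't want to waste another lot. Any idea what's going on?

My best bet is that the cells are getting much less curcumin than you calculated. Loading varies between batches, and pale yellow suggests there isn't much in this one. Your free curcumin and blank controls suggest the assay is fine.

These are the causes I'd check, likeliest first:

1. The drug content is low. Sonicate about 5 mg of powder in 5 mL of DMSO, spin, and repeat until the extract is colourless. Dilute the pooled extracts in ethanol and read near 425 nm against matched standards, using extracted blank particles as background. Redose from that figure, remembering that 40 µM is 14.7 µg/mL. At 1% loading you would need about 1.5 mg/mL of powder, and I'd reload instead.
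2. The powder isn't dispersing. The specks are probably aggregates, which settle in the tube and make dosing uneven. Grind gently, bath sonicate in sterile water for 10 to 15 minutes, keeping it cool, and mix just before each transfer.
3. The curcumin isn't being released. Incubate your top dose in complete medium at 37 °C, spin hard at 2 and 24 hours, and extract the pellet and supernatant. If most stays in the pellet, try a less crosslinked carrier or a 72 hour exposure.
4. The curcumin has degraded. Six weeks dry in a dark drawer is usually fine, but unprotected curcumin can degrade within an hour in PBS, so make suspensions just before dosing.

Do the extraction today, since it takes only a couple of hours and may explain everything. If the content is adequate, seed on Thursday and run 10 to 80 µM alongside free curcumin and blanks matched for polymer mass. Wash before adding MTT and include particle wells without cells, because leftover solids can inflate apparent viability.

If the content is very low, just passage the cells and reload. If your group's sheet loads from water, too little curcumin may be dissolving to enter the polymer. Try stirring the carrier in a concentrated, clear solution of curcumin in absolute ethanol for 48 hours in the dark, then filter off and dry the solid. Solvent evaporation from ethanol or acetone is another option. Either way, assay that batch before dosing.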